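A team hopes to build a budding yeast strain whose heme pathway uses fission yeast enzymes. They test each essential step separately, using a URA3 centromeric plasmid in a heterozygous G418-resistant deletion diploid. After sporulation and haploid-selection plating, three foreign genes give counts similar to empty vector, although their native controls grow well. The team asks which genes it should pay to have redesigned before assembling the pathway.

Question 1: Do the counts identify the genes that need redesign?

Answer: They do not yet. This assay can miss approximately a third of functioning replacements, and sometimes misses native genes. Successful controls demonstrate that strong rescue is detectable, but feeble rescue may blend into background.

Question 2: What should happen before anything is ordered?

Answer: The team should dissect tetrads for all three genes and their native and empty-vector controls, growing the spores without selection for a week. They should start with twenty tetrads each and continue until roughly fifteen wild-type spores carry the plasmid. Any survivor, including a small or third one, is scored as rescued if it tolerates G418, needs no uracil and cannot grow on 5-FOA.

Question 3: How should the outcome guide spending?

Answer: Recurring rescued spores mean the gene already works, though only partially if colonies are consistently smaller than with the native gene. Their absence, with both controls behaving, makes redesign worth considering, since expression, localization or codons could be responsible. Failed controls settle nothing. The miss rate is poorly established and inconsistent across labs, so the team should compare its own plate and tetrad calls.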